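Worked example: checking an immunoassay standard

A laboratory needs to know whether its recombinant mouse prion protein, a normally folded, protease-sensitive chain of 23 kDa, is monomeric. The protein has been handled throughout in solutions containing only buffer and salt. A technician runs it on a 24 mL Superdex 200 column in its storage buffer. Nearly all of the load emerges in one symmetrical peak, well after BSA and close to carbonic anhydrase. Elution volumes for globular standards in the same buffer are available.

Elution volume reflects particle size only when the particle passes through the column without binding to it. That condition can fail for detergent-treated brain prions in detergent-free running buffer. They apparently adsorb until the sample's micelles release them near BSA, and the micelles can dominate light scattering as well. Such samples need sizing by sedimentation. Late-disease, protease-resistant particles are mostly hundreds of kilodaltons to megadaltons, although small oligomers can predominate early in infection or after in vitro amplification. Laboratories report mixed results, so anyone with such material should check their own preparation.

This protein, however, has met only buffer and salt. There are no micelles to carry it off the column or to scatter light, and its nearly complete recovery gives no sign of sticking. Ordinary calibration is appropriate.

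1. Take the void volume, V0, from a fully excluded marker such as blue dextran, and note the bed volume, Vt.
2. For each standard, convert its elution volume, Ve, into a partition coefficient using Kav = (Ve − V0) / (Vt − V0). Choose standards that bracket the sample, such as ribonuclease A, carbonic anhydrase, ovalbumin and BSA.
3. Fit the straight line Kav = a + b × log10(M), where M is molecular mass.
4. Calculate the sample's Kav and obtain its apparent mass from M = 10^((Kav − a) / b).
5. Compare that value with 23 kDa for a monomer and 46 kDa for a dimer. Allow for the protein's flexible amino-terminal region, which can make it appear somewhat larger than a compact standard.
6. Report the apparent mass together with the column, buffer and standards.

Carbonic anhydrase has a mass of about 29 kDa, so a single peak close to it is consistent with a monomer. The laboratory can record that conclusion and proceed with its immunoassay.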